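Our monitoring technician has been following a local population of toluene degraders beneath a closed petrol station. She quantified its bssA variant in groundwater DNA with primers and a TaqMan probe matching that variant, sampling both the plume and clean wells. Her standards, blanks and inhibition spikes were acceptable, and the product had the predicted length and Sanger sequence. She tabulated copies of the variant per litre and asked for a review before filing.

Her table can be filed as it stands. Hidden overcounting is chiefly a worry when broad primers are paired with a dye such as SYBR, because every stray product then contributes fluorescence, even if the gel and Sanger read look right. Here the signal depends on a TaqMan probe binding within the intended product, so unrelated amplicons generally go uncounted. Her routine controls suffice, and there is no reason to hold the report for deep sequencing. She can compare the wells normally, keeping her conclusions to the variant measured.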